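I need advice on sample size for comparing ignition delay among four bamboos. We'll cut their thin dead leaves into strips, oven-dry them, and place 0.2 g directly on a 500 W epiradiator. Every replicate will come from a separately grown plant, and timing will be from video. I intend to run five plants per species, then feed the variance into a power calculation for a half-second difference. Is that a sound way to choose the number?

Pseudoreplication is what reviewers usually look for, but separately grown plants answer that objection.

Your calculation does assume that the measurement is free to vary. When a treatment is so intense that responses pile up against the shortest recordable time, both the spread within groups and the gaps between them get squeezed. The method then looks precise just when it is least informative.

Here the intense treatment is contact with the disc, and the shortest recordable time is set by placing the strips. Fine grass leaves can ignite instantly under those conditions. I suspect dry bamboo strips will too, though it needs checking. If they do, the tiny variance will suggest that a handful of plants is plenty, and you will go on to find no difference. Hundreds of plants would be unlikely to do better.

Before estimating any variance, film your thinnest material and see whether flame comes clearly after placement. If it doesn't, cut the heating by moving the sample onto 2-mm wire mesh about 1 cm above the disc, at 370–400 °C measured on the empty mesh. Fine grasses give delays of roughly 1–4 s in that position. Tune the height so that your fastest bamboo spans many frames and your slowest still flames. Then run the five plants per species at that fixed height, and base the power calculation on those delays alone.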